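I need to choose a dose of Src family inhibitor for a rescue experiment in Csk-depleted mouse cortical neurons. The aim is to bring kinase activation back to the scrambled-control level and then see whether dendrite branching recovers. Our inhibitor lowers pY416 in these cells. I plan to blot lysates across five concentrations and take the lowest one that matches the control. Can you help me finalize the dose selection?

Whole-lysate pY416 blends plasma membrane kinase with internal pools that Csk depletion probably leaves alone. Even undosed knockdown cells could therefore appear rescued.

Titrate against the surface-associated signal. Surface-biotinylate intact cultures, quench, and lyse in Triton with phosphatase inhibitors but no SDS, so kinases accompany labeled proteins onto streptavidin beads. Blot pull-downs beside reserved inputs. First confirm that knockdown raises the pull-down/input pY416 ratio over scrambled controls. Then choose the lowest dose that restores pull-down pY416 to control level at equal capture. Track both signals, since cell-wide inhibition can lower them together without changing their ratio.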